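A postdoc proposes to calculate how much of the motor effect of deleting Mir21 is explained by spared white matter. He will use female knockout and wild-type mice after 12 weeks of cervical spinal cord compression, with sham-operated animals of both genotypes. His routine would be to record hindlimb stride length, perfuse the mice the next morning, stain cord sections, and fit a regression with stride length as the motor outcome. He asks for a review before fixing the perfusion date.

Stride length describes spontaneous walking and can run opposite to motor performance. In female mice at this stage of cervical compression, Mir21 knockouts have shorter strides than wild types, yet swim faster and remain longer on a rotating rod. His regression would set out to explain a motor loss in the group that performs better, and perfusion would end any chance to correct it.

He should first film every mouse, shams included, swimming at 25–30°C, and calculate speed from continuous stretches without wall contact. Strides should be compared at matched walking speed. If the shams share the stride gap, he should express each genotype relative to its own shams.

Since pain might contribute to the short steps, he should also acclimatize the mice for an hour and count withdrawals to ten touches per paw with a 0.4 g filament. Animals with more than two withdrawals before surgery are left out of that analysis.

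I recommend fitting separate regressions for swimming and stride length, reporting both, and scheduling perfusion after the swim.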